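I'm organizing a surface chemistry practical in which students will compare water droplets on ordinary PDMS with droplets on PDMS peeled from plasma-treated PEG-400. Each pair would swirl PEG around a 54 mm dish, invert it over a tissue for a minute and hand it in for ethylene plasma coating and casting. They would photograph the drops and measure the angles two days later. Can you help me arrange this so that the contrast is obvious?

Replace the minute over a tissue with an hour under vacuum. After so short a drain, PEG deeper than about 50 μm won't form a complete skin, and students would see beads near 115° on both samples.

Have them weigh an Ar/O2-activated dish, add 2.5 g of PEG-400 and load it into the vacuum chamber, open side down at about 35°. After 60 minutes, they should reweigh it. The pass mark is about 77 mg of PEG or less, equivalent to 30 μm, and heavier dishes need more time.

Your operator should then apply 50 W argon for 10 minutes, about 200 nm of ethylene plasma polymer, and argon for another 15 minutes. Cast over skins that look closed and matte. Once peeled and rinsed, those faces should flatten drops to about 20° or less.

If students ask why, tell them that the effect is established but its cause is still uncertain. The dish floor may prop up the skin, or the vacuum may draw out interfering gas or water. The recipe is the same for both, so put that hour in the timetable.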